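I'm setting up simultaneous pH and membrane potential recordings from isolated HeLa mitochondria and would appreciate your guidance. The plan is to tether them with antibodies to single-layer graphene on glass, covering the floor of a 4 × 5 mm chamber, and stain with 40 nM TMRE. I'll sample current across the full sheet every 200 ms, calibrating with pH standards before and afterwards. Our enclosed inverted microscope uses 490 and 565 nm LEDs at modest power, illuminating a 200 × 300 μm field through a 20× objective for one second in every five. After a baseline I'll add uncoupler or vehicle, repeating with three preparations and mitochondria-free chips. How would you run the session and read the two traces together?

Graphene current responds to charge and potential at its surface, so pH is only one possible cause of a change. Excitation light could contribute through photodoping or heating. However, the illuminated field is 0.06 mm² of a 20 mm² sheet, or 0.3%. Even a 10% local conductance change would alter the total by only roughly 0.03%, and modest LED illumination is unlikely to do that much. A fast response would also repeat every five seconds, while cumulative drift would appear in vehicle runs. Light is therefore unlikely to mimic a response to uncoupler.

The addition itself deserves more attention, since uncoupler can adsorb to graphene or change the solution pH. The mitochondria-free chips measure this directly, provided they carry the same coating and TMRE. If mitochondria contribute nothing detectable, their chips will show the same electrical response as these blanks, even though fluorescence falls.

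The session can proceed as planned. Use lightly buffered respiration medium with substrate, a stable reference electrode and a fixed gate voltage on a steep part of the transfer curve. Calibrate at matching ionic strength, allow TMRE to equilibrate, and record several minutes of baseline, including a short stretch with the LEDs off. Log light pulses and additions on the same clock. Add pH-matched uncoupler to roughly 1 μM, record until both traces settle, and recalibrate to check drift.

For analysis, correct TMRE for background and vehicle bleaching, convert current to apparent surface pH, and subtract the blank response. Falling fluorescence on individual mitochondria indicates depolarization. An accompanying electrical change beyond the controls supports mitochondrial proton exchange, especially if stronger buffering shrinks it. A flat electrical trace means only that any exchange was below detection. The current averages the whole sheet while imaging samples one field, so compare it with the field average and leave lags under about five seconds uninterpreted.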